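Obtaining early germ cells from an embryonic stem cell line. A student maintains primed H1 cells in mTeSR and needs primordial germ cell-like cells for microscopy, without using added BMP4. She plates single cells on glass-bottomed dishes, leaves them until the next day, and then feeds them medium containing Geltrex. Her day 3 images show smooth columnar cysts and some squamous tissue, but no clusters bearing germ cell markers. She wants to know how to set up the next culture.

Such images arise when the matrix overlay is postponed until the ROCK inhibitor is withdrawn. Combining the two changes is convenient, but an overlay at 24 hours yields epiblast-like cysts and amniotic tissue without germ cell-like cells. Altering density or gel bed thickness does not restore them. An overlay at about 2 hours instead favours irregular, mixed cysts, where amnion-like cells appear first and induce germ cell fate nearby, probably through BMP and WNT.

All times below are counted from seeding.

1. Beforehand, coat the dishes with 1% Geltrex for at least an hour at 37°C.
2. Seed single cells at 30,000 cells/cm² in mTeSR with 10 µM of the ROCK inhibitor Y-27632, and incubate at 37°C.
3. At 2 hours, gently replace the medium with mTeSR containing 4% (v/v) Geltrex, mixed cold, and 10 µM Y-27632. This is the decisive step. A dish seeded at 13:00 is overlaid at 15:00 that afternoon.
4. At 24 hours, apply fresh overlay without Y-27632.
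5. Replace the overlay every day, always including Geltrex. Keep BMP, WNT and TGF-β/NODAL inhibitors out, except in a negative control given 500 nM LDN193189 for the first two days.
6. Fix spare dishes to look for ISL1 at 24 hours and SOX17-positive, ISL1-negative cells near 36 hours.
7. On day 3, co-stain TFAP2C, SOX17 and NANOG, since SOX17 also labels endoderm. Calculate yield as triple-positive cells divided by all cells, treating cyst shape only as a hint.

Expect a few percent on day 3. By day 8, roughly a fifth of cells should express both TFAP2C and SOX17, and some mesoderm-like cells are normal.

The evidence for precisely 2 hours is limited. With each new line or matrix lot, test 2, 12 and 24 hours and choose by day 3 counts. The product resembles early germ cells and has not been shown to form gametes.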